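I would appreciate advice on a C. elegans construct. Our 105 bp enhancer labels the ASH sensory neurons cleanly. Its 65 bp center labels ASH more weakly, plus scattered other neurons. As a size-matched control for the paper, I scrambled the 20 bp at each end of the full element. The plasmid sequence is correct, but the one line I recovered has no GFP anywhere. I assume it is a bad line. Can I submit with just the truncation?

Keep that control, because it may be showing you something real. A center that expresses alone can be silent between altered flanks. Cutting and scrambling produce different spacing and junctions, and your scattered neurons already suggest that the center is controlled differently once isolated.

First, obtain several independent scrambled lines, verify their transformation marker, and image them with the intact 105 bp reporter. Record ASH and other neurons separately.

Next, scramble each end alone and delete each end alone, completing the comparison with your two double-ended constructs. If either scramble is enough to remove GFP, accidental creation of a repressor site is a less likely explanation.

Then repeat the substitutions with unrelated DNA and test native fragments between 65 and 105 bp. Do not assume that expression will rise smoothly with length.

If the silence holds, report that the center drives weak, broad expression alone, while the full-length reporter depends on its flanks. Little is known about how general this behavior is, and these constructs will not establish its mechanism or what happens at the endogenous gene.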